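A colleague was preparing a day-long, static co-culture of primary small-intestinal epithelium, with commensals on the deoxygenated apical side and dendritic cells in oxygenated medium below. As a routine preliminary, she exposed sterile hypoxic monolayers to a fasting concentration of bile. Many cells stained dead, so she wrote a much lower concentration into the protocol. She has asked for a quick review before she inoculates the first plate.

The fasting dose should stay under consideration, because it has not been tested with bacteria. Bile can kill sterile hypoxic epithelium, and unchecked commensals can destroy it too, yet the combination can preserve it. Her reduction may simply permit overgrowth.

She should test 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine), with and without the inoculum, keeping dendritic cells and hypoxia in place. Sterile aerobic wells at 0 and 4 mM will isolate oxygen's contribution. The readouts are live/dead staining, Lucifer Yellow permeability, basal cytokines and viability qPCR for each strain.

A dose passes when its inoculated wells match the viability and barrier of sterile, bile-free hypoxic wells within replicate variation. Wells given only bile or only bacteria need not pass. She should adopt the passing dose nearest 4 mM, verifying inoculation before rejecting any dose for damage.

Support for this mutual protection is still limited, so she should repeat the grid for every donor and consortium.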